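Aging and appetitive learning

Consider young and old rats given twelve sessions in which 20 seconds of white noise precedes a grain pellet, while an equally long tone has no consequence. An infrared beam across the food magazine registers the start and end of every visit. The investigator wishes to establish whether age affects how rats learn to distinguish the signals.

No single magazine measure suits every rat. Learning may appear as longer stays, extra visits or earlier arrival, even among animals trained alike, and the most revealing measure can change with practice. Scoring duration alone consequently overlooks real discrimination.

Three values are therefore reported: entry count, percentage occupancy, and 20 seconds minus entry latency. All are zero on trials without activity, and a preset latency rule covers rats inside at onset.

A personalized summary supplements them. Each rat's trials are pooled over cues and sessions, its three variables are converted to z-scores, and a principal component analysis is fitted to those data only, blind to cue. Multiplying the z-scores by the first component's loadings and summing gives a trial score, oriented toward approach. Cue-by-session means then enter a mixed ANOVA, where age × cue and age × cue × session address the question.

Overall response levels must be compared on raw measures, because standardization removes them. Validation is limited, and the component can reflect session drift, so every rat's loadings and curves require inspection.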